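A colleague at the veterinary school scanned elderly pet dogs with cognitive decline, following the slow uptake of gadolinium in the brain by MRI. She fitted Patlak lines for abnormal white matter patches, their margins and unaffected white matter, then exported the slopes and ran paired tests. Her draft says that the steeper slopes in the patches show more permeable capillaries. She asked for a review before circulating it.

Report the fitted intercept, plasma volume (vp), for every region, and show the slope comparisons both with and without it as a covariate. The slope, PS, reflects how much vessel wall there is as well as how permeable it is, so the draft currently supports only greater leakage per volume of tissue.

Begin by plotting PS against vp to see whether the regions overlap and follow roughly parallel lines. Human findings conflict on whether lesions and their margins hold more or less plasma, and may not carry over to dogs, so check the direction in these animals. Then run `mmrm(PS ~ region + vp + us(region | dog), data = d)` and rerun it with vp dropped. Tabulate both sets of contrasts and the vp coefficient, with confidence intervals.

If the patches stay higher, write that this suggests increased permeability. If the gap closes, do not call the barrier intact. Damaged tissue may have sparse, dilated vessels with plenty of plasma but little wall, and adjustment can then erase a true difference. Separating these possibilities takes an independent surface estimate.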